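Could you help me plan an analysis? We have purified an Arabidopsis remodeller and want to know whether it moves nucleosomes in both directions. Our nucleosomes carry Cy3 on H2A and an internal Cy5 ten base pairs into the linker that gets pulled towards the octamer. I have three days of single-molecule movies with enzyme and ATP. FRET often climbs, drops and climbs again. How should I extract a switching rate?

The usual first move is to fit states and count each drop as a reversal. However, your Cy5 must enter the tightly wrapped core, where it may obstruct sliding and let DNA slip back. You could be counting failed attempts.

Start with a native-gel sliding assay. Run your exact construct beside unlabelled and exit-labelled versions, matching linkers and conditions. Compare product positions and fraction shifted, which is product intensity divided by total nucleosome intensity.

Then image nucleosomes alone, with enzyme, and with enzyme plus a non-hydrolysable analogue. Binding can give about half the rise and just as many resets. Within one octamer labelling class, excluding blinking and bleaching, credit hydrolysis only with what your ATP movies show beyond these controls.

If Cy5 impairs sliding, report inward movement with possibly abortive resets, and measure steps using an exit-side dye and a long entry linker. If sliding is normal and resets need ATP, reversal remains reasonable. Evidence for obstruction is narrow and differs between labs, so let the gel decide for your plant enzyme.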